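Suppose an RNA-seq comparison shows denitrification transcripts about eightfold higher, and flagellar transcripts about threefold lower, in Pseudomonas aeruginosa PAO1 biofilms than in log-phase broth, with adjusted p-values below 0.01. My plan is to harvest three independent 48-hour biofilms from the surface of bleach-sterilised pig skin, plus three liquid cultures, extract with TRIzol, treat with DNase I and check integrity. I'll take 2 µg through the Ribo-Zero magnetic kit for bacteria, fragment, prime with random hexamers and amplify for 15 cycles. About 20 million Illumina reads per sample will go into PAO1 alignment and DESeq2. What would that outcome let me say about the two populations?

My first thought is whether both sample types would yield enough messenger reads. Ribosomal RNA dominates bacterial RNA, and depletion could work less well in the biofilm extracts. But 2 µg of intact RNA is a suitable input for this kit. Even if 80% of reads remained ribosomal, about four million would be left for roughly 5,600 genes, enough for changes of this size. Depletion would have to fail almost completely, which would be obvious on alignment. Poor depth would also mainly cost significance, and would hardly push two coherent pathways in opposite directions.

Next I wonder about pig RNA, which only the biofilms could carry. Bleached, dead tissue incubated for two days should contribute little, and hardly any of that would align to PAO1. DESeq2 accounts for the lost depth. Its normalisation does assume no overall shift across most genes, so I would read the results as relative abundance, since slow-growing cells may contain less RNA altogether.

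What does not cancel is the growth environment. The biofilms are older, denser, feeding on skin and probably short of oxygen inside, while the broth cells are dividing rapidly. That is part of what makes these two populations different, so it leaves the comparison valid. It would matter if I wanted to assign the changes to attachment or skin specifically, which would need stationary-phase and inert-surface comparisons.

I would therefore take the outcome as it stands: averaged over the population, 48-hour PAO1 biofilms on pig skin have about eightfold higher relative expression of denitrification genes and threefold lower expression of flagellar genes than log-phase cultures. That fits an oxygen-limited, more sessile population, although the transcripts alone do not measure denitrification rate or motility, or show that every cell has changed.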